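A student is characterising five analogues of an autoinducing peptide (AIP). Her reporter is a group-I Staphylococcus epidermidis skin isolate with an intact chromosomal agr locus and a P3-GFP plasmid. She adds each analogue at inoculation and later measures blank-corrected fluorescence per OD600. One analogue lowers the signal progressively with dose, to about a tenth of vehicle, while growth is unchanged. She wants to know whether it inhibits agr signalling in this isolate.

**1. How do these readings arise?**

The growing cells secrete their own AIP, which stimulates the receptor AgrC. AgrC activates AgrA, which switches on P3 and hence GFP. Vehicle wells therefore show normal self-activation, and any added analogue acts in the presence of the natural signal. Dividing by OD600 corrects for cell density.

**2. When can an agr reporter misrepresent a peptide's native effect, and does that apply here?**

The risk arises when AgrC and AgrA are moved into another host, such as Bacillus subtilis. There, some native inhibitors activate when added alone, and basal AgrA activity can narrow the response to around twofold. Such results need confirmation in the original species. Her reporter is S. epidermidis itself, using its own chromosomal agr genes, so she is making no inference across hosts.

**3. What should she conclude?**

She should accept the ordinary reading that the analogue inhibits agr signalling in this isolate. She can express each signal as 100 × sample/vehicle, fit a dose–response curve across biological replicates, and report the IC50 alongside the unchanged growth.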